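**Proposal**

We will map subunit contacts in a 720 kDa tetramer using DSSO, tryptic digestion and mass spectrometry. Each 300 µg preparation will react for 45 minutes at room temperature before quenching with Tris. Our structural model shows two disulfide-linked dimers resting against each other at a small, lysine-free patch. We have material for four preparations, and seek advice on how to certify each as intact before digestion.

**Review**

Your certificate will depend on one modest noncovalent contact lasting through the test. Analytical handling tends to break such contacts while sparing sturdy ones, so the sample looks less assembled than it was. Ribosome researchers know this from EDTA, which is added to separate subunits but also frees some true ribosomal proteins, making them look unattached.

Your disulfides will hold, but the patch cannot be bridged, and modification around it may weaken it. That mechanism is unproven, but after DSSO a tetramer built this way can run as dimers on a native gel while staying whole in solution. Choosing that customary test could cost you all four preparations.

Please specify size-exclusion chromatography as the deciding measurement. Run quenched and untreated protein at similar concentrations in physiological buffer, using a resin that distinguishes 720 kDa from half and twice that mass. Digest the peak that coincides with the control. Where other species appear, keep the cleanly resolved tetramer, and abandon a preparation only if too little remains. State also that you expect few links between dimers, and won't treat their scarcity as failed chemistry.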